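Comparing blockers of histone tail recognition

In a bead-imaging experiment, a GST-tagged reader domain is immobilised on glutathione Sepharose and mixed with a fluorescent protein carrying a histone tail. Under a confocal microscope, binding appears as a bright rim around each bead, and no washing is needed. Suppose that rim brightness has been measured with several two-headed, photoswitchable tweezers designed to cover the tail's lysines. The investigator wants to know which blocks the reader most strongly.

Omitting the washes does not remove the resin. Tweezers of this class can bind glutathione Sepharose, where they may be lost from solution or anchor the fluorescent prey. A good inhibitor can then leave a bright rim, while a compound that avoids the resin looks best. Bait-free beads expose the problem if they stay yellow or gain prey when compound is present.

The sounder comparison uses fluorescence anisotropy in a cuvette. Incubate about 50 nM dye-labelled tail peptide with one shared, soluble compound concentration, starting near 20 µM. Only then titrate the reader, from a stock containing matching peptide and compound. Starting with the assembled complex risks a false negative, because tweezers may fail to dislodge a tightly bound partner. Fit each curve with the quadratic binding equation, and divide the apparent KD by that obtained with solvent. Larger reproducible ratios indicate stronger blocking, although curves without a plateau give uncertain values.

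Evidence for this approach is narrow, and it detects inhibitors better than it orders them. Check replicate agreement, total intensity, free-dye controls and aggregation in each new system.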